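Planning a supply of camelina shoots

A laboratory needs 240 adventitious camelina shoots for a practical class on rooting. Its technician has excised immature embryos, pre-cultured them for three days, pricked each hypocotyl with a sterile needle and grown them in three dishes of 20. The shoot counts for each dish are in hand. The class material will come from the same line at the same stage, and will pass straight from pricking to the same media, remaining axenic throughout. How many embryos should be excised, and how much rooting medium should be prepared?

Divide the number of shoots required by the pilot's yield per embryo. This is sound whenever the pilot received the treatment that the main batch will receive, so confirm that first.

A mismatch matters when a bacteria-free pilot is used to plan an Agrobacterium transformation. In immature camelina embryos, inoculation after pricking can roughly double shoot formation compared with pricking alone, although the evidence for this is limited. Such work needs a pilot that is both pricked and inoculated, then grown without selection. The class material, however, remains axenic. It meets neither the bacteria nor the inoculation procedure, so the existing counts apply directly.

1. For each pilot dish, divide the number of adventitious shoots by the 20 starting embryos. Keep dead and unresponsive embryos in the denominator, because the main batch will include some too.
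2. Average the three values to obtain the yield, Y, and note how far the dishes differ.
3. Calculate the number of embryos as 240 / Y and round up to whole dishes. If a shortage would disrupt the class, use the lowest dish value for Y and add a spare dish against contamination.
4. Excise embryos at the pilot's stage, pre-culture them for three days, and prick them with the same needle size and number of punctures.
5. Follow the pilot's media and transfer schedule, counting backward from the class date to set the starting day.
6. Recount the shoots during elongation. Divide that count by the number of shoots per vessel, round up, and multiply by the fill volume to obtain the amount of rooting medium.

At six shoots per vessel and 50 mL per fill, 240 shoots require 40 vessels and 2 L of medium. The technician can order on that basis, with no further pilot and no adjustment for infection.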